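How often am I comparing something I didn't intend to? I've been reading about super-resolution microscopy, where a rare protein shows up as a few chance dots. That noise probably drags down its correlation with a membrane marker, so cells making more of it could seem to position it differently.

Dopamine transporter scans have a similar weakness. Stretching a small head to a standard template leaves the striatum oversized, and a fixed number of brightest voxels then samples only its intense core. Binding reads high. The mechanisms are unrelated, but each score responds to a side characteristic of its subjects.

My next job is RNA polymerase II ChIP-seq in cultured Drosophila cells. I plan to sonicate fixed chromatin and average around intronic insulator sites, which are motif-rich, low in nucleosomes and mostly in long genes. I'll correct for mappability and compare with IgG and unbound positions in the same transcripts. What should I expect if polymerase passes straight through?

My sites have their own side characteristic, corresponding to abundance or head size: exposed DNA, which is probably recovered more easily. I might therefore get a bump with no pausing at all. At mammalian intronic CTCF sites, input by itself can climb two- to threefold, and all my safeguards can miss it. For flies that is only a suspicion, and I can't borrow the size.

I'll settle it by sequencing matched input to similar depth and profiling it at insulators and controls. Then I'll test whether ChIP reads per input read differ. If recovery explains everything, the ratios should agree. If insulators come out ahead, I'll look for a trough in input, and withhold any claim of occupancy until an independent assay, such as GRO-seq, shows a peak in the same place.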